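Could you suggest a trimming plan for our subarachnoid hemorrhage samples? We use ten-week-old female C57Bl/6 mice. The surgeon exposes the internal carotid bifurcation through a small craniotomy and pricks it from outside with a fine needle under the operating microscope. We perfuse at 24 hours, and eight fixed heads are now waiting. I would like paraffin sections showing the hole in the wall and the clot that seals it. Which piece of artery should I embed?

Embed the bifurcation with a short length of each adjoining vessel. Sampling has to start back at the carotid canal when a filament is pushed up inside the artery, because in C57Bl/6 mice it usually appears to exit proximally, where the vessel bends just inside the skull. Your surgeon made the hole from outside while watching, so nothing had to negotiate that bend and the site is known. Keep the clot attached, cut serial sections through the bifurcation, and confirm a breach with intact wall on both sides.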